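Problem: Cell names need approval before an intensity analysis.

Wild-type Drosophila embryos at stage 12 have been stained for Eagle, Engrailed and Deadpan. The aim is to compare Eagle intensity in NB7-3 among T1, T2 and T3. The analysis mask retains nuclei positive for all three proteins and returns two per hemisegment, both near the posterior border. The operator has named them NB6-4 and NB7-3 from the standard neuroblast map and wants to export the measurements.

The usual approach is to name Eagle-positive cells from the classical map, whose flaw is that it omits a fifth thoracic one. That cell, provisionally NB3-4, expresses Msh and lies where NB3-3 would be expected. Anyone totalling thoracic Eagle-positive neuroblasts must allow for it, and anyone seeking thoracic NB3-3 must look for its Msh-negative lateral neighbour.

Here, however, the mask requires Engrailed. Both of the easily confused cells lack Engrailed, so neither enters the measurement. The two posterior nuclei are NB6-4 and NB7-3, exactly as the map says, and an Msh stain is unnecessary.

Proceed with the ordinary checks. Overlay the mask on the raw stack and confirm that each object is a single nucleus. Take the more lateral, row six cell as NB6-4 and the more medial, row seven cell as NB7-3. Subtract local background from the mean nuclear Eagle signal, then compare segments within each embryo using identical acquisition settings. If the outlines are clean, approve the existing names and export the values.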